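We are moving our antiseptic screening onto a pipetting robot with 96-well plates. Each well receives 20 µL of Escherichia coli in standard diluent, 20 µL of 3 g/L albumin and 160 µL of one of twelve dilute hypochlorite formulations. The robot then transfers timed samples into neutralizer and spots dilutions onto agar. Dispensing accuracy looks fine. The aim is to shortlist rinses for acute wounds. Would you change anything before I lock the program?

Change the inoculum reservoir. Fill it with cells in pH 7.2 broth containing, per litre, 15 g casein peptone, 5 g soy peptone and 5 g salt. Keep your volumes, pausing two minutes before dispensing product. Each well then holds 2 g/L peptone and 0.3 g/L albumin.

Chlorine responds more to the kind of organic matter than to total protein. Your peptide-poor wells would promote formulations that exudate inactivates, whereas an albumin–erythrocyte load could eliminate useful ones. The recipe rests on little evidence, so benchmark a partially killing formulation against acute exudate at matching dilution.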